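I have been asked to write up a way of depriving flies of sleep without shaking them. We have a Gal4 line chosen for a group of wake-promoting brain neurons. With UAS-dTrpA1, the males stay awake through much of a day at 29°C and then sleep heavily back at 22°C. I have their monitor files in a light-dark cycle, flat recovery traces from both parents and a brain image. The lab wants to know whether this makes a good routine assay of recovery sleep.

A sleep trace adds together the effects of every cell the driver activates, and many brain drivers also label the ventral nerve cord. My waking phase and my sleepy phase could therefore come from different cells. The parents cannot tell me, and neither can video or arousal tests, because none locates the source. Before calling this recovery sleep, I need to remove cord expression and follow each phase.

1. I will check that the target neurons do not express tsh, since that would rule out this approach.
2. I will cross the driver to UAS-dTrpA1 with and without tsh-Gal80, which represses Gal4 in the cord. Driver-only and effector-only controls will also come with and without Gal80.
3. I will image GFP in brain and cord under identical settings. Gal80 must clear the cord and spare my target, or the behaviour will be ambiguous.
4. I will run everything together, keeping males and the same lighting, through baseline at 22°C, 24 hours at 29°C and a full recovery day.
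5. For each phase, I will calculate (experimental sleep − its baseline) − (control sleep − its baseline), then test directly whether Gal80 changes that effect. Lost significance is not enough.

If waking persists but the later sleep disappears, that sleep requires tsh-expressing cells, and I should not offer it as rebound. I must first check that sleep loss is comparable, since a smaller loss could give a smaller true rebound. If both phases persist, homeostasis remains possible but unproven. If both vanish, neither belongs to the brain target alone.

I still need video and arousal tests to show that the stillness is sleep. Naming a brain region would take other drivers that share the off-target expression but lack my target. Evidence for this kind of split is thin and concerns induced sleep, so my crosses must decide whether it applies to induced waking.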